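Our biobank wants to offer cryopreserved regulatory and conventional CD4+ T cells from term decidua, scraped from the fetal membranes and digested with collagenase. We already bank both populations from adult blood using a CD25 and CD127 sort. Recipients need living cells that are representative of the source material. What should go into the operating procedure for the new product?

Add CD26, because your existing gate would miss decidual Tregs that express CD127. Bank CD25-high CD26-low CD4+ T cells as Treg-enriched, ignoring CD127. After leaving a gap, bank the CD25-low/intermediate cells as conventional. Include PD-1-high cells, since the FOXP3-negative ones are probably ordinary effectors. Your blood procedure can stand.

Evidence is sparse and not every lab sees a benefit. Before adopting this, stain fixed aliquots from several donors for FOXP3 and Helios, and compare how purely and completely each gate captures double-positive cells.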